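Counting attached tick larvae on successive days is meant to reveal how many finish feeding on a drug-treated mouse. But newly visible larvae offset departures and dead ones stay attached, so steady counts conceal completed meals and flatter the drug.

In the microbe *Sulfolobus*, hydroxyurea raises most DNA building blocks relative to RNA building blocks. This resembles increased production, but probably reflects slower consumption. In both cases, a stock misrepresents a flow.

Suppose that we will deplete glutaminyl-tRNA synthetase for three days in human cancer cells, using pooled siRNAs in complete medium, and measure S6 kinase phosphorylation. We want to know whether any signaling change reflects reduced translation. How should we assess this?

The tempting choice, blotting short-lived REDD1, also uses a stock, which holds steady whenever gains and losses change together. REDD1 corresponds to the attached larvae, synthesis to arrivals and degradation to departures. A normal band could therefore wrongly exonerate translation. Indeed, this knockdown can cut synthesis by about 70% while both REDD1 and the stress marker phospho-eIF2α look normal, although why is unknown.

Measure synthesis for each knockdown on day three. Label for two hours with [³⁵S]methionine/cysteine, count acid-precipitable label per cell, subtract a cycloheximide-blocked background and compare with non-targeting siRNA. If synthesis falls, titrate cycloheximide to bracket that deficit for all three days, renewing drug and medium daily. Ask whether this reproduces the change in phosphorylated over total S6 kinase, and confirm with lactimidomycin.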